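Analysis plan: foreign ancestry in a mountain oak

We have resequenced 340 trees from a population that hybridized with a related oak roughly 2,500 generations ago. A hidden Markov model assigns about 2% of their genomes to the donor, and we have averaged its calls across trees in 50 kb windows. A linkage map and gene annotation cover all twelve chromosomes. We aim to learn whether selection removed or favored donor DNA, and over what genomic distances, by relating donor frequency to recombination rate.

The donor ancestry is both old and rare, so tracts average only about 0.04 cM and many will escape detection in every tree. Expect callers to agree weakly at tens to hundreds of kilobases, and perhaps well only above several megabases. Tracts are longer and more detectable where recombination is low, so our windows could show a spurious negative correlation.

1. We will run three callers, deriving frequencies from mean posteriors and from several thresholds.
2. We will interpolate all maps and log recombination onto an even grid and apply the maximal overlap Haar wavelet transform by chromosome, because windows mix scales.
3. We will first correlate the ancestry maps' coefficients with each other at each scale, weighting chromosomes by length and jackknifing over them. No universal cutoff exists, so this comparison will set our resolution.
4. We will then correlate each map with recombination, checking gene density as a confounder.

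Positive correlations that survive every caller and threshold will support selection against donor DNA, although callers can share biases. Negative fine-scale correlations will be reported as suspected artifacts.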